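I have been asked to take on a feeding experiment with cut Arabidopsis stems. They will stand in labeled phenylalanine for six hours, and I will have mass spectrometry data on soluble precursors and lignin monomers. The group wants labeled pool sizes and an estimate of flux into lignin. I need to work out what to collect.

My default would be whole-stem extracts, but those would dilute the signal. In four-week-old Col-0 cut just above the rosette, six hours at 0.3 mM leaves free labeled phenylalanine and p-coumarate roughly twenty- to thirtyfold higher in the lowest 2 cm. I can't assume xylem capture explains that, since direct loading from the feed is also possible. I'll match those conditions and extract that segment alone. For flux, following its labeled lignin over time at 1 mM is workable. I'll present that number as the rate in a fed cut end.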